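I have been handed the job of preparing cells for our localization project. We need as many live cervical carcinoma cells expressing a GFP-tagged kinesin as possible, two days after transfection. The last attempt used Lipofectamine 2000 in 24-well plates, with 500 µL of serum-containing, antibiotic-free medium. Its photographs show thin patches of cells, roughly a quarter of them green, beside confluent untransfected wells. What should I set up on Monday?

Much of the cell loss after lipofection can be caspase-dependent apoptosis, which gentle medium does not directly block. Those thin patches make me want to inhibit caspases, since that may raise both survival and the green fraction.

I will dissolve Q-VD-OPh at 50 mM in DMSO and add 1 µL per well, giving 100 µM, 20 minutes before the complexes. Above all, it must stay in until the 48-hour readout, so any replacement medium gets it too.

I need triplicates with inhibitor, triplicates with 0.2% DMSO, and untransfected wells. The evidence covers few lines and the best dose is unknown, so I will also try 10 and 30 µM and keep the lowest that works fully.

Photographs miss whatever floated away. I will pool floating and attached cells, add a viability dye, and multiply total cells by the viable fraction and by the green fraction among viable cells. Reduced PARP cleavage would confirm the block. If we later study caspase-dependent processes, I must leave the inhibitor out.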